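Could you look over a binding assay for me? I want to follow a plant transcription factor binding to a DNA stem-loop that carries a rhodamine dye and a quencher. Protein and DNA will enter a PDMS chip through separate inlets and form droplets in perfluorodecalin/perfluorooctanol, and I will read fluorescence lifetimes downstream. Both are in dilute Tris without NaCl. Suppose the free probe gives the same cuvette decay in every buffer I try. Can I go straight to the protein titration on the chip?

What catches my eye is salt-free buffer going into that particular carrier. Low salt distorts the decay of a fluorescein/dabcyl DNA hairpin in those droplets, although it makes no difference in a cuvette. At 150 mM NaCl the distortion is gone. Your cuvette tests would miss such an effect, and you could end up treating a distorted decay as your unbound baseline. Whether the effect and its remedy carry over to your sequence and dye isn't established, so proceed like this.

1. Start with 1 µM probe in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Put the protein in that buffer too, since a salt-free stream would dilute the NaCl.
2. Confirm that the transcription factor still binds, because salt can change binding to DNA.
3. Divide one equilibrated sample of folded probe between a cuvette and droplets, and record both on the same instrument. Lifetimes or amplitudes that differ beyond repeat scatter mean the format is affecting the assay.

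Once binding is confirmed and the decays agree, run the titration in the salted buffer.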